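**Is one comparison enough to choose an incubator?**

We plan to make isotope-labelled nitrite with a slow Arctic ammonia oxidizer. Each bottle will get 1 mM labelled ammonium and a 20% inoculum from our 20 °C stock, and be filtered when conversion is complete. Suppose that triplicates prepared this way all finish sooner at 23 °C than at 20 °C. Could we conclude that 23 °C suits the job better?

**Best answer**

You are judging a condition over very few generations, which can hide a cost that emerges later. Such organisms can start fastest at a temperature where they then fade over successive transfers, probably from accumulating heat damage.

For that to mislead you, though, your work would have to depend on those later transfers. Every production bottle starts afresh from the 20 °C stock and ends at the filter, just as your test bottles do. The cells' descendants might well falter at 23 °C, but you will never grow them.

So yes, the comparison answers your question. Make your batches at 23 °C.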